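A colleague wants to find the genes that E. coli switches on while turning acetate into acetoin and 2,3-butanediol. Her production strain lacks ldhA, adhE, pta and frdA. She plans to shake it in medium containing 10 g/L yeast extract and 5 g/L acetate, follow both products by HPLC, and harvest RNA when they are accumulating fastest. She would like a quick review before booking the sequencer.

Change the medium first. In this strain, yeast extract accounts for nearly all of both products, so her RNA would describe production that hardly depends on acetate. Subtracting a blank cannot repair that. She should use defined medium with vitamins, 5 g/L acetate and 0.88 g/L aspartate, added once at inoculation. Matching flasks without acetate are still needed, because close to a third of the titer remains background. She should sum the two products, subtract the control, and harvest RNA from both sets while that difference is rising.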